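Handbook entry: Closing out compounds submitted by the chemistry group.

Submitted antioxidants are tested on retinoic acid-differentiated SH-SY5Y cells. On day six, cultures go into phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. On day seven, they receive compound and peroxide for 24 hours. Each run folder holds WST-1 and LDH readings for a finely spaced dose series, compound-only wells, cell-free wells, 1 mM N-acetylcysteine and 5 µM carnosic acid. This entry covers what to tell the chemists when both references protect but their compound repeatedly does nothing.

Protection against peroxide in SH-SY5Y cells can depend on the treatment medium. DMEM with 1% serum can hide an effect that is visible in Neurobasal-A with antioxidant-free B27, while N-acetylcysteine succeeds in both. A negative from DMEM alone therefore needs retesting. Our cultures enter the Neurobasal formulation a day before dosing, so that concern does not apply. Close out the compound from the existing data.

1. Confirm the injury level. Compare peroxide-only wells with vehicle wells and write down the loss, because the amount of damage sets the room available for rescue.

2. Record both reference responses. Rescue by carnosic acid is particularly useful, since it shows that the run could detect a medium-sensitive protectant.

3. Inspect the compound-only wells. Flag concentrations that harm cells, because toxicity can cancel a benefit. Use the values from this run, as tolerated doses vary with medium and differentiation state.

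4. Inspect the cell-free wells. A compound that interferes with WST-1 or LDH detection can distort the result without affecting survival.

5. Calculate percent protection for each readout as 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone). This places both assays on a scale where zero means no rescue and 100 means a return to vehicle values. Keep concentrations separate, since pooling could bury a narrow effective range.

6. Give confidence intervals across independent runs. These tell the chemists how large an effect remains compatible with the data.

7. Report "no protection detected," stating the cells, medium, concentrations and injury level. Those limits matter because this assay does not settle what happens in primary neurons, in animals or under other insults.

8. Mark the submission complete. No additional medium is needed to support the conclusion as worded.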